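## Plaque assays can show weaker protection than liquid assays

When BstA, an abortive-infection defense protein, is induced from the chromosome in laboratory enteric hosts such as E. coli, protection is frequently stronger when measured by phage multiplication in liquid than by spot plaque assays. The liquid assay is reportedly more reproducible too. The usual approach is to screen gene-phage pairs on plates alone, which risks dismissing as weak a defense that protects well in liquid.

The cause is unproven. Plaques might still form despite reduced phage yields that compound in liquid, or defense might really be stronger in freshly induced, aerated cells than in overnight lawns.

## Where the assays agree

In Salmonella, at least some phages that escape BstA on plates also escape it in liquid. The assays also agree on protection for at least one natively expressed BstA. A gap is unproven for other defense families, in hosts beyond E. coli and Salmonella, or against replicated plaque counts from matched cultures, so check in those cases before relying on plates alone.

## Measuring multiplication in liquid

For induced BstA, measure liquid multiplication alongside plating by default. This costs an extra infection and titration per sample.

Dilute stationary cultures to OD600 0.4 in LB. For lambda, P1 and phi80, instead grow cells to that density and add 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 to infections and lawns. Induce for 15 minutes at 37°C, then infect 0.2 mL with phage at a final 100–1000 PFU/mL. Shake for 2–4 hours at 37°C (30°C for phi80), stop with 20 μL of chloroform, vortex and centrifuge. Titer on a susceptible, defense-free host.

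One workable readout is final titer divided by input titer, in biological triplicate, compared with a mock-induced or premature-stop control. Confirm that expression alone does not slow growth. If phage in the control barely multiplies or has already plateaued, adjust the dose or time.

## Deciding for your panel

In other systems, or before dropping the liquid assay, choose one weak, one negative and one strongly inhibited pair from your plates. Split three independent cultures per pair between plaque counts and liquid measurements at 2 and 4 hours. Compare fold reductions relative to defense-free controls.

If liquid shows clearly more protection for any pair, run both assays across the panel and report each result with its assay. Otherwise, keep screening on plates and confirm only key weak or negative calls in liquid.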